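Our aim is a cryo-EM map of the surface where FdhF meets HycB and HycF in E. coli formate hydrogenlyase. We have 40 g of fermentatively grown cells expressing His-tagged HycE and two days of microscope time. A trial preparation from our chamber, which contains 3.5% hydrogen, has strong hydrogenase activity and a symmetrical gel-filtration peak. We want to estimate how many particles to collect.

An estimate based on that peak would count particles that probably lack FdhF. The right procedure follows from what each measurement detects.

The tag selects HycE, the assay reports the hydrogenase site, and the peak suggests uniformity. A complex uniformly missing FdhF satisfies all three.

If N intact particles are imaged and a fraction f carries FdhF, only N × f show the interface. Under hydrogen, f is close to zero, so collecting more helps little. In air, f is partial but useful, although hydrogen uptake falls about 20-fold. Reduction of HycF may explain the loss under hydrogen, but this is unproven.

Since activity does not enter N × f, we should work in air from lysis through grid freezing. We take the earlier main gel-filtration species, pool fractions where the 80 kDa band accompanies the Hyc subunits, and verify FdhF by mass spectrometry. The evidence comes from one laboratory, so we estimate f on a 10 g preparation first, then divide the required particle count by f.

The map will describe an air-exposed complex, with doubtful detail near the [NiFe] site and membrane junction.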